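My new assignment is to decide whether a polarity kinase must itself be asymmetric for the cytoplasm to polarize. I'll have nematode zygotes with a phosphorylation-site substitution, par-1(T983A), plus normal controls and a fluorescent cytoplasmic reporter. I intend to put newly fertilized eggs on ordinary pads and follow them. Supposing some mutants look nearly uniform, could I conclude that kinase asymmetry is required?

That would go too far. This allele can give uneven results when flattened, possibly through pressure, though leaving the mother early might also explain it. I could safely write only that those embryos showed little asymmetry as mounted. I need early and late mounts of both genotypes, with and without spacers, all scored at pronuclear meeting. If early ones differ, I'll try keeping only zygotes whose maternal pronucleus is already travelling when covered, since two visible pronuclei don't establish that. I'll hold the claim about necessity until that comparison is done.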